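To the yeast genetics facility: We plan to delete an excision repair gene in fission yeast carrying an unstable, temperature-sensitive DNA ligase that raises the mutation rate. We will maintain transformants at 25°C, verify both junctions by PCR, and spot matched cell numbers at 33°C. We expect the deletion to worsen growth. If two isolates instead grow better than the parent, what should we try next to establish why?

A misplaced cassette is the usual suspect, but your junction PCR covers that.

We would look at the generations that pass between making a handicapped strain and testing it. Any cell that sheds the handicap leaves more descendants, so the culture can end up representing the exception. Something similar probably happens in T cells carrying an HIV reporter: those expressing viral genes are outgrown, and late samples overrepresent silent copies.

Your ligase defect could both generate variants and favour them, even at 25°C. Growth would then err upwards, and you might conclude that excision repair harms ligase-deficient cells. A third isolate would face the same pressure. Budding yeast ligase mutants can regain their protein, probably through suppressors, although in fission yeast this is only a suspicion.

Measure the ligase before interpreting the rescue. Send us the wild type, the single mutant and the very isolates you spot. We will grow them at 25°C, shift them to restrictive temperature until the single mutant's ligase is depleted, and immunoblot with a loading control. If the doubles retain it, report better growth associated with restored protein and withhold the pathway claim. Then backcross, add back the deleted gene and sequence the ligase allele, since the deletion itself might raise abundance. If ligase stays low, you still need those genetic tests, because a bypass would be invisible on our blot.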